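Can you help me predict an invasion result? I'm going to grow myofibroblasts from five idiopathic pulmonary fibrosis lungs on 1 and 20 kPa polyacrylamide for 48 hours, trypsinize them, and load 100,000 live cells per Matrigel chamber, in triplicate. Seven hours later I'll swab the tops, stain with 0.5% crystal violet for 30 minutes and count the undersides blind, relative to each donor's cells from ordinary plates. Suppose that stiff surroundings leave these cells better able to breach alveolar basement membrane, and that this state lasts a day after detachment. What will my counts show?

Matrigel is softer and less crosslinked than alveolar basement membrane, and sharing that barrier would not cancel the mismatch if stiffness improved only a skill that Matrigel never tests. However, it presents laminin and collagen IV, and crossing it draws on much the same adhesion, contraction and proteolysis. The size of the advantage may differ from that in tissue, but its disappearance or reversal is unlikely.

The groups could also differ in growth or recovery from trypsin. Loading equal live numbers removes earlier growth differences, and seven hours allows little division while sitting well inside the stated day of mechanical memory.

Ordinary plastic is far stiffer than either gel and has different surface chemistry, so it is not a neutral baseline. Nevertheless, each donor's two gel counts share that denominator, which cancels from their ratio.

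The undersides should therefore carry more cells from 20 kPa than from 1 kPa gels. Relative to each donor's plastic-grown cells, the 1 kPa value will probably fall below one, with the 20 kPa value higher and probably nearer one. The exact fold difference cannot be predicted from these facts.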